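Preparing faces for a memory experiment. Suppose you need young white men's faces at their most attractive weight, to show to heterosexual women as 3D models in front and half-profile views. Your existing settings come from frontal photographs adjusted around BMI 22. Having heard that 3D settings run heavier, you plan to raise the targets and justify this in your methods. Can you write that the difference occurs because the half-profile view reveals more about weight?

1. Offer that only as a possibility, since 3D production might instead make weight count for less, leaving settings mid-slider.
2. State the effect directly, as it justifies recalibrating: women set such models about 1.4 BMI units heavier than frontal photographs.
3. Have the same raters adjust your faces in both formats, in randomized blocks, because your offset could differ. Average the 3D-minus-photograph differences.
4. Repeat with a recentered slider, because means that track its center may not mark an optimum.
5. If the offset holds steady, add it for your trial targets and report it without assigning a cause.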